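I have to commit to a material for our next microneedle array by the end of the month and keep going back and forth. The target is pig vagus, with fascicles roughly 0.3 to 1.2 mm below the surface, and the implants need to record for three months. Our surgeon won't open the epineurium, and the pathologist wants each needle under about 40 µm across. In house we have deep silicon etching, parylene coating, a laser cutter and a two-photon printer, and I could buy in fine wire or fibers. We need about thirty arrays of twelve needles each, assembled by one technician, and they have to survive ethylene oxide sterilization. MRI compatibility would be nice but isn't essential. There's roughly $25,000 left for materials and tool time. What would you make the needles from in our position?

I'd use 80/20 platinum-iridium wire, about 35 µm across, electrochemically sharpened, coated with 2 µm of parylene C and supported during insertion. That stays under your size limit, tolerates ethylene oxide, resists corrosion for well over three months and tends to bend rather than leave fragments.

The main risk is buckling. Even sharp tips can skate or move with the nerve, so calculate the buckling load, π²EI/(KL)², as fixed-free (K = 2). At 1.5 mm, this wire carries only about 16 mN, an eighth of the pinned-tip estimate and possibly too little for pig epineurium, so test before committing.

1. Order hard-drawn, straightened wire now, with some tungsten for comparison. Measure penetration force with stubs too short to buckle, then mount a few sharpened needles at your longest length, around 1.5 mm to allow for dimpling.

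2. Shorten the free length with a removable guide or dissolvable PEG until the buckling load is at least twice that force. Try them on fresh pig vagus supported in a groove, singly and then as a full set of twelve, since neighboring needles make penetration harder. If they buckle, shorten it further and try faster insertion. Section the nerve to confirm that the tips enter fascicles.

3. Laser cut the bases and print alignment jigs so your technician can set staggered lengths reproducibly. Etch and coat in batches, making about 500 needles for the 360 you need. That should fit your budget, but get quotes.

4. Expose roughly 20 to 50 µm of each tip, aiming for a few hundred kΩ at 1 kHz. Recheck after sterilization and a warm saline soak, watching for leakage at the joints.

5. Hold each array in a soft cuff with a slack lead, because neck movement is a major threat to three-month recordings.

Tungsten is about twice as stiff, so it's my fallback if platinum-iridium still buckles, although its exposed tips can corrode over months. Pure iridium offers both stiffness and stability, but is expensive and harder to work. Silicon would win if you needed several sites per needle, but risks fracture in a moving nerve. Carbon fiber and printed polymer buckle too readily at this length.

Platinum-iridium also keeps MRI possible, provided you use nonmagnetic connectors and assess lead heating.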